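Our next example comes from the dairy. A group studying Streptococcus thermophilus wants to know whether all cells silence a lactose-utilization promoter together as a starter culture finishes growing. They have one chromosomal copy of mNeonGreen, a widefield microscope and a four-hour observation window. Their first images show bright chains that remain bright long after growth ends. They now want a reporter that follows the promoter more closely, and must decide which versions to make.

Choose by visibility first, and then take the mildest degradation tag that fades enough within four hours. Here, that means building the species' own ssrA tag with an LDD ending as well as the customary ASV ending.

Why bother with LDD, which is often used as a stable control? In the related S. pyogenes, it keeps cells visible yet roughly halves their signal within three hours of stopping translation, whereas ASV makes them almost invisible from the outset. You cannot count on half-lives to warn you, because the brightness penalty can be much larger than decay rates predict.

That knowledge comes from a narrow base in another species, so test it. Place both versions, an untagged reporter and a promoterless control at the same site. Image growing cells in low-autofluorescence medium, and reject any version that barely exceeds the promoterless control. Next, block translation with 100 µg/mL spectinomycin, if the strain is susceptible, alongside a water control. Using background-subtracted fluorescence, calculate k = −ln(F(t)/F(0))/t. If ln(2)/k is around three hours or less, LDD will serve.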